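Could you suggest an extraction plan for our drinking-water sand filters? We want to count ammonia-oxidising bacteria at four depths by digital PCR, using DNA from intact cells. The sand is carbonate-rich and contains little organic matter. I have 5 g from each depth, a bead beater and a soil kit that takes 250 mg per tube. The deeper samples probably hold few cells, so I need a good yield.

Most people would bead-beat the sand to capture attached cells, but even normal loads can lose more DNA than those cells add. Wash gently in phosphate buffer, settle the sand at 500×g for 10 minutes, and pellet cells from the supernatant at 10,000×g for 30 minutes.

Sand may behave unlike soil, where retaining solids can help, and labs report mixed results. Check by spiking replicates with gram-positive and gram-negative cells before washing. Lyse pellet, sand and both together. If the pellet beats the combination, omit the sand or extract it separately.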